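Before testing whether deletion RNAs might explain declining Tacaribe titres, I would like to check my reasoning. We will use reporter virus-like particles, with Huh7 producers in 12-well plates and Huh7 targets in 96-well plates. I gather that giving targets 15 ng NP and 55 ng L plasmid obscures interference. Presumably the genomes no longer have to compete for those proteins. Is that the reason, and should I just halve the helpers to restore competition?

The masking is real, but relief of competition is only one candidate explanation. The reporter could also be topping out regardless of how much minigenome enters. Halving is therefore no assured fix, and it leaves about three times the helper per area of producers given a limiting 25 ng NP and 100 ng L.

Untransfected targets are preferable under either explanation. Run them beside helper-supplied cells, allowing 72 hours for production and 72 after transfer. Include deletion-free supernatant neat, 1:3, 1:10 and 1:30, plus supernatant produced without L. Wash after uptake and read a few wells then for carry-over. Usable final counts will mirror the dilutions and lie well clear of both controls.

Only if they fall short should you explore reduced helpers, titrating from roughly 2 ng NP and 8 ng L. There, disregard negatives unless the wells respond to dilution and to an RNA already known to inhibit.

Skip the halving, and choose RNAs for titre follow-up from the untransfected targets once they pass.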